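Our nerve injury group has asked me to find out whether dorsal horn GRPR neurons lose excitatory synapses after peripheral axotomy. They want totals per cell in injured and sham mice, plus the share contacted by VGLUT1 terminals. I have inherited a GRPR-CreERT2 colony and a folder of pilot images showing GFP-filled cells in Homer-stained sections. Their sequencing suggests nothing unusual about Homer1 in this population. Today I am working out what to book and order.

My first decision is what to count, and it cannot be Homer. A good many excitatory synapses on this cell type stain too feebly to score, while those on surrounding cells look fine. That happens without any drop in Homer1 message, so the sequencing settles nothing. I have no correction factor, and no reason to assume that injury leaves the missed share unchanged. I need new animals expressing Cre-dependent PSD95-tagRFP along with the fill.

Each 300 nl lumbar injection will start from about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP plus 2.6 × 10⁸ of AAV8-CAG-flex-GFP. The pipette goes 400 µm lateral and 300 µm down, running at 30–40 nl/min. I will schedule tamoxifen four to five days on, and 4% formaldehyde perfusion at about 18 days.

I will cut at 60 µm and stain GFP and VGLUT1 outside the red channel. Some sections will get Homer too, so I can see what proportion of tagged sites the old approach loses. I should book the Airyscan, with the 63×/1.4 lens and 0.3–0.5 µm spacing.

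Only cells with both constructs qualify. With VGLUT1 concealed, I will mark red puncta in their shafts and spines, expecting one in most spines. Totals demand sparse labelling and reconstruction, so I may have to thin the labelling. Crowded tissue can still give population fractions if I take one punctum per 3 µm grid square by a preset rule, reaching 100 or more per region across several regions and sections per animal. Then I uncover VGLUT1 and divide contacted by sampled puncta, covering the full dendritic depth.

One worry remains. The tag may miss some synapses, and surplus PSD95 can change their size and number. Before interpreting any loss, I will check for glutamatergic boutons opposite the puncta and compare spine density with animals given GFP alone.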